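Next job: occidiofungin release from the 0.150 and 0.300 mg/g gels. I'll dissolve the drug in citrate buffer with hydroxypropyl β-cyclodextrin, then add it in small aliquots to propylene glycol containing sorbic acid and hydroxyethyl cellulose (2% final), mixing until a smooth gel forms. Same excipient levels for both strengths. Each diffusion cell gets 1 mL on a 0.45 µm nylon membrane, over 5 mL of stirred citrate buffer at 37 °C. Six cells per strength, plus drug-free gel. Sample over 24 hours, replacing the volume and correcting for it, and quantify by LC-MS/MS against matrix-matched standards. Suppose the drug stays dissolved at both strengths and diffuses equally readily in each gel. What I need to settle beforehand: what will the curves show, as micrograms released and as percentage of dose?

The drug goes in already dissolved with cyclodextrin, which matters for dose uniformity. A poorly soluble drug in a viscous gel could give unequal portions if it were present as clumps or precipitated. Here it stays in solution and is added in small aliquots to a miscible vehicle, with mixing until smooth. Any remaining fine streaks will fade by diffusion and average out over 1 mL, so uneven dosing should not affect the comparison.

Taking the gel density as roughly 1 g/mL, the cells will hold about 150 and 300 µg. With the same diffusivity, area and gel thickness, flux is proportional to starting concentration. The 0.300 mg/g gel will therefore release about twice as many micrograms at every time point. Both curves should rise roughly with the square root of time after any brief membrane lag, then flatten as the gel depletes and the receiver concentration builds.

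As percentage of dose, the two curves will overlap within cell-to-cell scatter. The drug-free gel should show no occidiofungin signal.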